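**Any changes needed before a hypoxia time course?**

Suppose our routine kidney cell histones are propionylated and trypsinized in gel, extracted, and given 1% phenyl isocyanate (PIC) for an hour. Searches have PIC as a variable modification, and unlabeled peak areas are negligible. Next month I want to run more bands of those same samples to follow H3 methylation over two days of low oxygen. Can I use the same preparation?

**Best answer**

Most people would start with their existing recipe, and here that's right. The 1% treatment is known to leave appreciable amounts of gel-extracted histone peptides unlabeled, weakening the measured peaks, which is why fresh 5% PIC for 90 minutes at 37 °C is normally recommended for bands.

But your search allows both forms to appear. A fixed modification would have hidden the leftovers, whereas yours can see them and finds almost none in this very material. You have no shortfall to correct, so run the time course with 1% for an hour.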